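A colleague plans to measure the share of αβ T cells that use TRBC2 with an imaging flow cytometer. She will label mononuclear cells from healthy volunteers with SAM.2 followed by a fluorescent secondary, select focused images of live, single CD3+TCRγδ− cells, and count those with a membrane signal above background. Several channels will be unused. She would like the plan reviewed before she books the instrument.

This could undercount. In conventional flow cytometry, indirect SAM.2 scores fewer TRBC2+ cells than JX1.1, and background controls cannot expose missed positives. Results differ between labs, so check on your imager. Put anti-TRBC1 (JOVI.1) in a spare channel, excluding antibody interference and secondary cross-reaction. Several healthy donors should each show two distinct clusters, with few cells carrying both signals or neither. Keep double negatives in the denominator, since normalizing to single positives leaves bias. Book a session to compare clones first, then count with the one that separates best.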